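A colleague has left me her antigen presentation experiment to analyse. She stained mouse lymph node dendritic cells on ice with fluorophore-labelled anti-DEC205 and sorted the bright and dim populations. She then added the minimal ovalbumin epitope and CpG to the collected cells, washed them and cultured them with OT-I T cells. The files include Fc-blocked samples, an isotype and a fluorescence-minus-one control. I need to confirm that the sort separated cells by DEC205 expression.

The thing to establish is what the antibody was carrying when it met the cells. If a minimal epitope or phosphorothioate CpG is coupled to an antibody, that cargo can pull the label onto cells lacking the receptor. Brightness would then mix receptor binding with cargo binding.

Here the antibody carried only its fluorophore. The peptide and CpG went in as free reagents after sorting, so they could not have affected the recorded signal. Her ordinary controls are suitable, and I have no need for cargo-loaded isotypes or competition tubes.

I will check compensation, gate live single dendritic cells, and locate the negative boundary using the fluorescence-minus-one sample. Then I will inspect the isotype for general stickiness, overlay the sort gates and report each population's median fluorescence, along with post-sort purity if she recorded it. Provided the controls are clean and the gates are well separated, I will label the fractions DEC205-high and DEC205-low and move on to the T-cell data.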